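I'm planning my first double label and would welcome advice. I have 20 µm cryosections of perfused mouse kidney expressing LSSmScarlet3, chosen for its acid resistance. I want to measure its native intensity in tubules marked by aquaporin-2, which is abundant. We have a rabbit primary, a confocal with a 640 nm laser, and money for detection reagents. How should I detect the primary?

Your reporter must come through whichever method you pick, so judge each by all its steps. Toughness against one chemical says little about another, because they attack in different ways. HRP methods usually start with hydrogen peroxide, and acid resistance won't protect LSSmScarlet3 from that. Expressing tubules could read as weak or negative.

Even the gentle version of that block, 0.3% for 15 minutes at room temperature, can eliminate the fluorescence. Your antigen is abundant, so buy a far-red fluorophore-conjugated anti-rabbit secondary and leave peroxide out altogether. Give three 5-minute PBS washes, then an hour in 5% normal serum with 0.3% Triton X-100, followed by primary and secondary. Before committing the rest, confirm that the same tubules keep their intensity through the protocol, using unchanged settings and a buffer-only comparison.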